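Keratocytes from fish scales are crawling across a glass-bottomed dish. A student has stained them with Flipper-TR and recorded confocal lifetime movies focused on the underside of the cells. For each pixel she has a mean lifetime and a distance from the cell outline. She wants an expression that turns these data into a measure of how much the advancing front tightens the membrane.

Start with what a pixel collects. Interior pixels sample adhered membrane, with resting lifetime τ₀. Near the outline, the slice also includes free membrane curving upward, which reads longer by δ, about 0.25 ns on glass.

Let f(d) be the fraction of photons from free membrane at distance d, and g(d) the contribution of actin-driven tension. Approximately,

τ_untreated(d) = τ₀ + δf(d) + g(d).

Because f fades within 1–2 µm, the middle term makes a rim even at still or retracting edges. Edge minus interior includes this term and therefore overstates protrusive tension.

Now arrest actin with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. This removes g but preserves the rim:

τ_arrested(d) = τ₀ + δf(d).

If shapes match, so does f, giving

g(d) ≈ τ_untreated(d) − τ_arrested(d).

Evaluate this to at least 10 µm where possible, expecting a roughly linear decline behind advancing edges. Without matched cells, fit only beyond 2 µm, where f is negligible. The subtraction is established for micropatterned cells, so check that arrested keratocytes keep comparable shapes. Converting g to tension requires keratocyte calibration.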